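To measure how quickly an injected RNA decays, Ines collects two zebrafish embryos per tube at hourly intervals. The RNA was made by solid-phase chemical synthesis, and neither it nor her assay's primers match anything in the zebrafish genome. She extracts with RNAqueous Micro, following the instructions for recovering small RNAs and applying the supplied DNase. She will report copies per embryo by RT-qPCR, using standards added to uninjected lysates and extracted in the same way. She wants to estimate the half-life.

**1. When would this extraction be a reason for concern?**

It would matter if her primers could amplify genomic DNA, as many assays for endogenous genes can. The DNase in RNAqueous Micro may leave enough DNA to inflate such measurements. The RNeasy Plus Micro gDNA Eliminator column would then be a better starting point, checked by qPCR for a multicopy repeat without reverse transcription.

**2. Does that concern apply to Ines?**

It does not. Her target has no genomic counterpart, and chemical synthesis involves no DNA template that could have been injected with it. She also uses no endogenous reference gene. Any fish DNA in the eluate therefore supplies no copies of what she is counting, so changing kits or digesting again would not correct anything.

**3. How should she proceed?**

She should keep her protocol, with the usual uninjected and no-template controls, and convert Cq values to copies using her standard curve. She can then plot the natural logarithm of copies per embryo against time. If the decline is linear with slope −k, the half-life is ln(2)/k.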